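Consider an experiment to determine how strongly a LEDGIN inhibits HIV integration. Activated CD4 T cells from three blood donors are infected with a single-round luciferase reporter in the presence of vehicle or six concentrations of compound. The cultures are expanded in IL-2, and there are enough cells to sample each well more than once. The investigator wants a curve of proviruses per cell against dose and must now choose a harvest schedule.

Take the integration curve from about day 3. Waiting a week for unintegrated DNA to clear seems cleaner, but dividing cells that express the reporter appear to be outgrown, while silent proviruses persist. Because a LEDGIN can also silence proviruses, the vehicle cultures lose more copies than the treated ones, and the curve can flatten or invert. No choice of assay removes this bias from a late sample.

Measure integrated copies per cell, I(d,t), at dose d and day t by nested Alu-LTR qPCR normalized to a single-copy gene. Total DNA qPCR would also count unintegrated forms. Fit the curve to I(d,3)/I(0,3), and run raltegravir at matched multiples of its IC50 as a reference for reduced integration.

Sample the same cultures around day 7 and calculate retention, R(d) = I(d,7)/I(d,3). The late harvest inflates residual integration by R(d)/R(0). If this factor rises with dose, report late counts as persisting proviruses.

Outgrowth is inferred from few donors, and day 3 may not escape it entirely. Add neighboring days when precision matters.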